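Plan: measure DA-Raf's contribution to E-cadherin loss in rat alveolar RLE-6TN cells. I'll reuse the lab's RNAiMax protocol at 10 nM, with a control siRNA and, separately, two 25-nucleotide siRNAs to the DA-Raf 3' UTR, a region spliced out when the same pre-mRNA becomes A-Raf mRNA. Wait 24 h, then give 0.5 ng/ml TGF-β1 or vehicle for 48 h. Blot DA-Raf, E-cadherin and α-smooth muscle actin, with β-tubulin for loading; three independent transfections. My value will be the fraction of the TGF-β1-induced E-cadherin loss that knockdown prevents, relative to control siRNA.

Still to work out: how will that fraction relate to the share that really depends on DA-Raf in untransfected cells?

Let's follow one cell. Within hours of transfection, it loads the siRNA into RISC and starts cutting DA-Raf mRNA. Does it lose A-Raf too? The shared pre-mRNA carries our target, but it is spliced quickly in the nucleus, while RISC works mainly in the cytoplasm. Exported A-Raf mRNA lacks the site, so we expect little collateral loss.

At 24 hours, TGF-β1 arrives, and the cell starts signalling within minutes. Its DA-Raf message is probably low, but existing protein must still decay or be diluted. As a rough illustration, a 12-hour effective half-life leaves at least a quarter, and a 24-hour one at least half. Any poorly transfected neighbour responds normally. E-cadherin loss takes a day or two, however, and silencing usually lasts through our 72 hours, so much of the response unfolds with DA-Raf depleted.

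We should therefore expect our fraction to track the true share but somewhat underestimate it, provided both siRNAs agree and each is compared with its own vehicle baseline. Near-complete rescue means near-complete dependence, while partial rescue gives an approximate floor. We can blot DA-Raf at 24 hours as well as at harvest to judge the shortfall, but shouldn't divide by knockdown efficiency, since the response needn't be linear.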